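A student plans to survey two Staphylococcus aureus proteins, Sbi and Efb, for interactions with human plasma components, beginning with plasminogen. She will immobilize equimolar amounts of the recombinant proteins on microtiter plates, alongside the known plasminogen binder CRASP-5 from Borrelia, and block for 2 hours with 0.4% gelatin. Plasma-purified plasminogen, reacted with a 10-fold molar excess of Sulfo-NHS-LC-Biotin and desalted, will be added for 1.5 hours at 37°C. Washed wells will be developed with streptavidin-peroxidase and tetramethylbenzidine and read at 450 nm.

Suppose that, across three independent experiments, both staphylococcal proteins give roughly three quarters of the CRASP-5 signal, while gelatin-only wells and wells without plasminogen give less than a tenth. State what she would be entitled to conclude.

The colour reports peroxidase retained through streptavidin, so the question is what could hold it there if neither protein bound plasminogen. Sbi binds immunoglobulin, but her detection uses no antibody. The low wells without plasminogen argue against direct capture of the conjugate, and the gelatin wells exclude general sticking to the blocked plate.

Could the label create the binding? A tenfold excess of reagent typically leaves a few biotins on this roughly 90 kDa protein, modifying a small share of its lysines. Neither Sbi nor Efb is a recognised biotin binder, and that light modification would have to make both retain more than seven times the background, approaching a real plasminogen receptor, while sparing gelatin. That is unlikely.

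Plasma contaminants would also be biotinylated, and Sbi could capture IgG, Efb fibrinogen, and either one C3. Traces could add signal, so purity is worth knowing. However, plasminogen is normally highly enriched by lysine affinity, and the remaining traces would have to bring both proteins close to the signal that CRASP-5 obtains from the main component. That is a less likely explanation than binding of plasminogen itself.

She would be entitled to conclude that immobilised recombinant Sbi and Efb both bind human plasminogen in this assay. The three-quarters figure describes signal and does not rank affinities, since coating efficiency and saturation can differ. Nor does it yet show binding on bacteria or in whole plasma. Competition with unlabelled plasminogen and a lysine analogue would be a natural next step in characterising the interaction.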